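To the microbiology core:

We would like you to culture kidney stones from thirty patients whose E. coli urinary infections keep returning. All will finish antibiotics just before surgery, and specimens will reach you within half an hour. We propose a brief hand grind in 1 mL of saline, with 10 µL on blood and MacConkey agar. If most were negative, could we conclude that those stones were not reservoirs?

Reply:

People usually ask about death in transit, but half an hour is little threat to E. coli. I would look instead at your reliance on the liquid to represent what a solid contains. When contents remain enclosed, an assay can work perfectly and still find nothing. Protein chemists meet this when a peptide nearly vanishes from acid extracts of culture fluid but appears after detergent treatment, probably because it was packed in membrane vesicles.

In your samples, gritty remnants would probably hold back the bacteria. After treatment there may be few to begin with, and a single colony already represents 100 colony-forming units per mL. You could dismiss the very reservoirs that you are seeking.

At such low counts, the way we crush a stone can determine its result. The evidence is limited, but expect brief grinding to miss about a quarter of positives. One short bead beating appears to win more through release than it loses through damage. We suggest weighing each fragment into a reinforced tube with metal beads and 1 mL of buffer, then beating for 15 seconds at about 8,000 rpm. We will incubate for 48–72 hours and identify every colony type, however scanty. Please send the earlier urine results, because a matching species would support real recovery.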